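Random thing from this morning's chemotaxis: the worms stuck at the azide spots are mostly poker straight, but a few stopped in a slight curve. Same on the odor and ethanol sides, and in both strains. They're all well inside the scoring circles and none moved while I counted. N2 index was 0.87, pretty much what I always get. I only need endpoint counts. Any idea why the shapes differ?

That sounds like normal variation in how azide stops a worm. It blocks respiration, so the muscles gradually run out of energy and relax, and internal pressure and the elastic cuticle tend to straighten the body. A few worms probably stop partway through a bend and are held there by the agar and the surface tension of the liquid film around them. Late arrivals may also have had less time to straighten.

With the same shapes on both sides and in both strains, and your usual N2 index, nothing suggests a problem. Count curved and straight worms alike and keep the assay as it is.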